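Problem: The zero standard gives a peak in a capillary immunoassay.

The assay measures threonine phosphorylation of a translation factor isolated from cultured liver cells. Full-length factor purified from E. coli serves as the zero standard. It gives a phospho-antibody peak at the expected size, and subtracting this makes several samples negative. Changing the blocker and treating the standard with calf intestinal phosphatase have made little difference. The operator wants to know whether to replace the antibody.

Possible cause: The standard may really contain phosphate. Bacterial kinases can modify serine, threonine and tyrosine on proteins that have no kinase activity themselves. Such phosphate can withstand phosphatase, so the persistent peak does not show that the antibody is faulty. Subtracting it would make every sample read too low.

Check: Submit untreated standard from the same lot for mass spectrometry, allowing phosphorylation on all three residues. Threonine phosphopeptides show that it is not a true zero, although finding none leaves uncovered regions unresolved. Also try lambda phosphatase beside a mock treatment, comparing unsaturated phospho-signal divided by total factor for each peak. A drop indicates real phosphate. The frequency of this problem is not established, so let these checks decide.

Remedy: If phosphate is present, stop calling that lot zero. Use a dephosphorylated aliquot only after verifying removal and removing or inhibiting the phosphatase. Otherwise, report normalized sample signals relative to control cells. If the lot also serves as a kinase substrate, measure its no-kinase baseline in every run and count only the increase. Recheck each new lot.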